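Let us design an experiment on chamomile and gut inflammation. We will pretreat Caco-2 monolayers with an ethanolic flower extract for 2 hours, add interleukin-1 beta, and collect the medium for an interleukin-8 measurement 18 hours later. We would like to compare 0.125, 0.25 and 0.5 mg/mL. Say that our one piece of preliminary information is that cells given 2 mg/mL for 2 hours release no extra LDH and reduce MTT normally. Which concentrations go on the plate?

Test every concentration you hope to use, for the whole 20 hours, and work only below the first one that damages membranes. You may feel that the 2 mg/mL result has already covered the weaker doses. But a plant extract can produce a leakage curve shaped like a hill, with a reassuring value on the far side. Nobody should assume that chamomile does or does not behave this way. If it injures our cells, we could mistake a fall in interleukin-8 for an anti-inflammatory effect.

So begin at 2 mg/mL and halve the dose six times, down to about 0.03. Make those dilutions in the stock solvent, then put equal volumes into phenol red-free medium. That keeps ethanol the same throughout. Follow the real treatment schedule, and include wells with medium alone, wells with vehicle, and wells that you lyse completely.

Now measure LDH. Subtract the vehicle value from the treated value, divide by lysis minus vehicle, and multiply by 100. That is percentage release, and we will allow 10%. What if a dose fails but its MTT looks lovely? It still fails, because leaking cells can go on reducing MTT.

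Next, ask whether the assay can see LDH with chamomile present. Give equal portions of cell lysate each dilution, or just vehicle. If the extract pulls the signal down, move to dye exclusion. If it doesn't, trust the curve.

Ask also how much stays dissolved. Read cell-free mixtures at 370 nanometres, spin gently for four minutes, and read again. The drop, divided by the first reading and multiplied by 100, estimates the percentage of flavonoid lost. Even a perfectly soluble sample needs the lysate check.

Finally, put your finger on the lowest dose and move right until you meet a failure. If that happens immediately, test lower doses. The tested concentrations to the left of your finger go on the inflammation plate, and you measure leakage on that plate as well.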